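# Reducing curtaining in cryo-lift-out sections

When you thin cryo-lift-out sections with a focused ion beam, gently polishing the leading face may not be enough to prevent curtaining, the streaks that run along the milling direction. In gallium-milled sections of high-pressure-frozen Arabidopsis roots, low-current polishing with the top left bare does not reduce curtaining enough. Capping the top with organometallic platinum, polishing at 1 nA and then coating the face gives these sections a continuous protective layer and minimal curtaining.

## Why it happens

Platinum deposited on a roughly milled face forms an uneven layer with gaps, which probably contribute to curtaining.

The cap is a possible reason for the better result, but not an established one, since the polishing current also differs. It may stop the beam from carving the top's irregularities into the face. Alternatively, a 1 nA polish followed by a good face coat may be what helps.

## What to try and how to check

Results differ between labs, so check the sequence on your own system before adopting it. If curtains are a problem, try it whole before varying its parts. For sections about 5 µm thick, attached to a silver-coated support film:

1. **Cap.** With the gas injector perpendicular to the grid, deposit organometallic platinum on the section tops for 20 seconds.
2. **Polish.** With the grid perpendicular to the ion beam, mill each leading face with a cleaning cross-section at 30 kV, 1 nA and 4 µm z-depth.
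3. **Coat.** Return to the 10° milling angle and coat the faces for 60 seconds before thinning.

To test whether capping first matters, mount about six sections from one block on one grid. Polish half at 1 nA, cap the whole grid, then polish the rest identically. Coat and thin them all alike, and score platinum gaps and curtains blind by cryo-TEM.

## How far it reaches

Don't assume that the result carries over to other tissues, mounts or instruments, to plasma beams, or to on-grid milling.

## When the usual approach is right

If your usual coating already gives a continuous layer and smooth lamellae, an extra cap and polish have nothing to fix.

## The decision

If the sections capped first are smoother, adopt the sequence. If both groups are smooth, cap and polish in either order. If both curtain alike, examine the face coat, contamination and the sample itself.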